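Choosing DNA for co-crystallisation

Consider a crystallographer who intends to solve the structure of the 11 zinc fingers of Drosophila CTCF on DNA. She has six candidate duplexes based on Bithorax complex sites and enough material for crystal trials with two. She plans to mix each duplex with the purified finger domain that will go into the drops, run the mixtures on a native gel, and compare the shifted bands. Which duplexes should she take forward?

The protein in a screen should match the question. When the aim is to learn which Bithorax sites CTCF can bind, full-length protein is required, since a GST fusion of the fingers overlooks some sites that an equal mass of the complete fusion detects. Here, however, the finger domain is itself the molecule to be crystallised. A duplex that it fails to bind is a poor candidate, whatever intact CTCF would do. She should therefore screen with her fragment as planned, and set up trials with the two duplexes that give the cleanest, most complete shifts.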